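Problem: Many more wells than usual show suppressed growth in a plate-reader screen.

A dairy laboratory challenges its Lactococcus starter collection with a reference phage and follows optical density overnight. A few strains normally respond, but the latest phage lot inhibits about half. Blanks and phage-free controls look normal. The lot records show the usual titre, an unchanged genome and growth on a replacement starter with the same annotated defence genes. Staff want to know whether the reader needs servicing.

The telling detail is that the new lot was grown on a different starter. Inhibition depends on both the phage and its most recent host, whether it is read in wells or on agar. Spot ranges can move severalfold, even from roughly 10% to 70% of a panel.

Matching restriction-modification genes, identical phage sequences and CsCl purification do not make lots interchangeable. Hosts may methylate phage DNA differently despite similar gene lists, altering its protection against restriction. Such marks remain inside purified particles and escape routine sequencing.

Work through these steps before calling an engineer.

1. Prepare separately labelled lots on the old and replacement starters from one plaque-purified phage.
2. Run both on the same microplates at equal titre in triplicate. Include parallel agar spots, graded clear, turbid or absent. A difference that tracks the lot in both formats points away from the reader.
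3. Using one inhibition threshold, calculate Dice similarity, 2c/(a+b), with a and b the numbers inhibited by each lot and c the number inhibited by both.
4. If the lots differ, gradient-purify and retest them to exclude soluble inhibitors such as bacteriocins. Sequence both for mutations and prophages from the starters.
5. Plate dilutions, and divide the titre on each strain by that on a common reference. This efficiency of plating matters because suppressed growth does not prove replication.
6. Regrow each lot on the opposite starter. If the pattern follows the latest host, the effect is reversible and non-genetic. Credit methylation only after comparing native DNA modifications.

For future lots, record the producer and predict shifts from other phages grown on the same pair. Without those data, allow for severalfold change. The magnitude is poorly established and comes from concentrated spots, including turbid ones, so measure it in your own wells. Strains lacking the receptor should remain resistant.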